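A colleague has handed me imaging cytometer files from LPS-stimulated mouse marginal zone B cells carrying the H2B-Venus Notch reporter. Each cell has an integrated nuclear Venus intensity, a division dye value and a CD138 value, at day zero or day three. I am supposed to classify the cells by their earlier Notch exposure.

A dark nucleus cannot settle that, even after correcting for division. Within a generation, cells further toward plasma cell fate are more often dim. About half of marginal zone cells also start dim despite high Hes1, and those seem more primed to differentiate.

I will count day-zero dim cells using the histogram valley, then report day-three dim fractions by CD138 bin within each generation. My label will be "reporter-low," and I will request Hes1 measurements on sorted bright and dim cells before interpreting it. The evidence is correlative, from one line, so I must measure the effect here.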